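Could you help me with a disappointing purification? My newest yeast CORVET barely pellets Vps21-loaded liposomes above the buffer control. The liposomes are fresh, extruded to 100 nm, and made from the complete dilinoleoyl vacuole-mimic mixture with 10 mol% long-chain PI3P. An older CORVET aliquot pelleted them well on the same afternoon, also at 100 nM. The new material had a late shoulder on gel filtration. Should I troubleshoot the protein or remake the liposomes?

Troubleshoot the protein. I would suspect the liposomes if they carried only the customary 1–2 mol% PI3P, used palmitoyl-oleoyl lipids, or had a bare PC/PE background. Any of those can hide the activity of healthy CORVET. Yours already combine 10 mol% PI3P with the complete dilinoleoyl mixture, and the older aliquot confirms that they work.

Start by running both preparations on one gel, looking for missing or degraded subunits, especially the Rab-binding Vps3 and Vps8. Include the shoulder fractions, which may contain pieces of the complex. Then remeasure the concentration and make sure both preparations bring the same amount of salt into the reaction.

Next, retest the best peak fractions beside the older aliquot. Use 100 nM complex and 0.17 mM lipid for 10 minutes at 27 °C, with buffer-only and Rab-free controls. Spin for 5 minutes at 2,500 × g and calculate the fraction of fluorescence lost from the supernatant. If the new material still fails, purify it again and keep your lipid recipe as it is.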